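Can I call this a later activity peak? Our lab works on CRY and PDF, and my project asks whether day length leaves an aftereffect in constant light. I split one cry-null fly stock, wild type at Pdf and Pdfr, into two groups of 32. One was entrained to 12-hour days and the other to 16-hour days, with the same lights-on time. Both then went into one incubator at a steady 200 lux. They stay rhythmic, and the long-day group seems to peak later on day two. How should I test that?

Go ahead and compare the two groups with the recording you have. Fit a cosine to each fly's second day, take its peak time, and calculate a circular mean for each group. Subtract the 12-hour group's mean from the 16-hour group's, and wrap the result as ((difference + 12) mod 24) − 12. Bootstrap flies within groups for a confidence interval. Report periods too, since a slower rhythm also produces a later peak.

A single light level becomes misleading when flies lack both CRY and PDF signaling. Their phase depends so strongly on brightness that they can look delayed under dim lamps and advanced under bright ones, so they need testing at several intensities.

Your stock, however, is wild type at Pdf and Pdfr. Flies missing only CRY barely change phase between roughly 30 and 1,000 lux, and both of your groups are of that kind. You have no reason to add an intensity series. If the interval lies above zero, report that long-day entrainment gave a later peak, and list 200 lux among your conditions.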